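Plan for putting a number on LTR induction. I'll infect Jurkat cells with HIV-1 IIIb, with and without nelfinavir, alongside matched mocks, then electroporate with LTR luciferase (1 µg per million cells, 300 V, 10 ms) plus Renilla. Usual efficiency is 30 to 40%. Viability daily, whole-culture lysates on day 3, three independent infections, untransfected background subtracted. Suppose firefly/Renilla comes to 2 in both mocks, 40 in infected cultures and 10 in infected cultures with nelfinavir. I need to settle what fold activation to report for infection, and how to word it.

Both plasmids enter together, so the 60 to 70% of cells that receive neither contribute essentially nothing to either signal. Among the recipients, those making Tat transcribe the LTR strongly, while the others stay near baseline. Lysis then pools their enzymes, giving an average over the surviving transfected cells.

Infected cells could drop out along that route by taking up less DNA or dying after the pulse. However, for bystanders to supply nearly all the firefly, they would need to be induced about twentyfold themselves. Released Tat and cytokines are unlikely to do that at ordinary culture concentrations, whereas Tat made inside an infected cell readily does. Cells uninfected at electroporation can also acquire virus afterwards and activate the plasmid they already carry. The fall with nelfinavir fits this, since the drug blocks spread while leaving Tat production in already infected cells intact. Selective loss would mostly shrink your induction, and your viability counts will reveal any substantial death.

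The other place the number could shift is the denominator, because infection can alter Renilla expression. Explaining the whole result would require a twentyfold selective drop, while general cell loss removes both enzymes and largely cancels. A smaller promoter effect is possible, so glance at raw Renilla per viable cell. The identical mock ratios argue against nelfinavir itself distorting the assay.

Report 20-fold, from 40 divided by 2. I would write: "HIV-1 IIIb infection increased Renilla-normalised LTR reporter activity 20-fold over matched mock in whole-culture lysates on day 3, compared with 5-fold in the presence of nelfinavir." Calculate the fold for each infection and give the spread across the three. No correction for transfection efficiency is needed, and the wording properly describes the culture without claiming a value per infected cell.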